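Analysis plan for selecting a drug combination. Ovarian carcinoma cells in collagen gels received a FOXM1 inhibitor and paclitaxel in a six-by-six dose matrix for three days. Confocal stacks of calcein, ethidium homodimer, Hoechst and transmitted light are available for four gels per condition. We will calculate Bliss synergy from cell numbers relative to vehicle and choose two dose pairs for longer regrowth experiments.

Synergy will be calculated from counts of cell bodies. Treatment can leave perhaps half of cells without a visible nucleus, often without ethidium labeling. If this happens mainly in combinations, nuclear counts could create apparent synergy. Evidence for that magnitude is narrow, so blinded manual body counts will check every condition.

1. We will segment calcein bodies without nuclear seeds or roundness filters, add ethidium-positive cells, and flag bodies seen only in transmitted light. Inseparable colonies will be reported separately by number and size.
2. DNA will be segmented independently and assigned to bodies, each scored as having an intact, fragmented or undetectable nucleus.
3. Relative cell number, S, will be the ethidium-negative body count divided by its vehicle mean. Bliss excess will be S(A) × S(B) − S(AB), with positive values suggesting synergy.
4. Each score will appear beside the fragmented and undetectable fractions and the colony measurements.

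Before selecting pairs, we will check missing nuclei by lamin staining after fixation. The regrowth experiments will test whether remaining cells divide, which calcein cannot establish.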